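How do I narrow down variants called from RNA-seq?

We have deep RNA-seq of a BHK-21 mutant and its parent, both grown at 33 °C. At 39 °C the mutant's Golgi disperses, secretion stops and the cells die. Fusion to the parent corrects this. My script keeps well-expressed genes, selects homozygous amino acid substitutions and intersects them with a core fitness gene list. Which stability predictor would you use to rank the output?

Best answer: Widen the input first. Heat may make a normally optional protein necessary, in which case your mutant could simply lack it. Restore nonsense, frameshift and splice calls, and remove the fitness filter, which describes life at 37 °C. Apply your expression cutoff to the parent only, because nonsense-mediated decay can deplete the very transcript you want. Where a transcript has dropped sharply, sequence its gene from genomic DNA. Then shortlist genes involved in Golgi organization and membrane traffic, and try cDNA rescue for truncated and missense candidates alike.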